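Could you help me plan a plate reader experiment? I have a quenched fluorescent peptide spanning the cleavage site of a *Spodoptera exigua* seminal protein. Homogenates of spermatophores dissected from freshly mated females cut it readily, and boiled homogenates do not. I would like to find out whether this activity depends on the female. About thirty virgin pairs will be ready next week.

Your homogenates may contain enzymes from either partner, so change how you collect them. Gently uncouple each pair at five minutes and leave the male to finish his spermatophore, which he does unaided. Freeze it promptly on completion. Assay it beside dissected spermatophores and virgin tracts from each sex, omitting protease inhibitors because you are measuring activity.

Do not treat it as a blank. Externally formed spermatophores still show protein cleavage, and a signal would suggest a male enzyme. Support comes from a single protein, so confirm cleavage of yours by immunoblot.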